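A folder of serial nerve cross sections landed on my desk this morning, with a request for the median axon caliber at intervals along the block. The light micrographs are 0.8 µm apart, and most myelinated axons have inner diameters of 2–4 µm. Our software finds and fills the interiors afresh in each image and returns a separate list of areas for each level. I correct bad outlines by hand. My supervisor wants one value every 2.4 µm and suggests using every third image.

Small axons and wider spacing make me pause, because that combination can increase manual work when a tracer hands a seed from one section to the next. The axon drifts or changes shape, the seed lands outside it, and failures multiply faster than steps are removed.

Here, though, each image is processed afresh. No seed crosses a gap, and a median at each level does not require me to match fibers between levels. An image will need the same corrections whether or not I process its neighbors. Using every third one should therefore cut the editing to about a third while giving the requested interval.

I will go ahead as suggested. On each selected grayscale image, I will check the outlines, repair leaking fills, remove pale gaps mistaken for axons and hand-circle interiors too small to fill. Then I will convert areas with d = 2√(area/π), take the median, and plot it against distance along the block. I will label the result as applying to myelinated fibers only.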